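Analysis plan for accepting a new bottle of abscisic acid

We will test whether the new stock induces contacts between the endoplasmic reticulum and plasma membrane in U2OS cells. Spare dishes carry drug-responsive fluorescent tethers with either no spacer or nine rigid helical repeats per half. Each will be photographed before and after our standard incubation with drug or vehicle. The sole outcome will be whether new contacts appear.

All dishes will be scored by one rule. In U2OS cells, a longer rigid spacer enlarges induced contacts and delays their disappearance, which matters when areas are compared or washout times are shared. This test records only the presence of new contacts, and both tethers form them in these cells.

A scorer unaware of treatment will therefore mark each image pair as positive or negative, without regard to spacer. If new patches appear with the drug and not with vehicle, we will accept the bottle and put it into use.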